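After a month in the refrigerator, particles made from messenger RNA and a membrane-active peptide can harm cultured cells less than they did when freshly mixed. Excess free peptide probably causes the harm, and may gradually join the particles or stick to the tube. Nothing has been added, yet the preparation behaves differently.

The general point is that a mixture's properties depend on how long its ingredients have been together.

Consider a case from environmental testing.

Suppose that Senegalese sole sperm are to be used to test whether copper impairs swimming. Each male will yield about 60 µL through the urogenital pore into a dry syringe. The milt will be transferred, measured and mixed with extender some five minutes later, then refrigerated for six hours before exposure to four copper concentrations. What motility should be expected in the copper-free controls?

The unattended mixture here is sperm and urine, which stripping can hardly keep apart, and its ageing period is the five minutes before dilution. The resemblance is one of pattern only. The particles grow gentler over weeks, whereas sole sperm are known to deteriorate in minutes, probably because urine shifts osmolality and pH enough to activate them. Expect weak controls, some perhaps motionless. With so little movement left to inhibit, copper could wrongly appear harmless.

The remedy is to dilute during collection. Before handling the fish, fill the syringe with 240 µL of modified Leibovitz extender, right to the tip. Draw each drop into it, including those containing urine, and mix gently. Only then read the volume and top up to four parts extender per part of milt. Keep samples at 4 °C, and bring the exposures forward, since even these lose motility within six hours.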